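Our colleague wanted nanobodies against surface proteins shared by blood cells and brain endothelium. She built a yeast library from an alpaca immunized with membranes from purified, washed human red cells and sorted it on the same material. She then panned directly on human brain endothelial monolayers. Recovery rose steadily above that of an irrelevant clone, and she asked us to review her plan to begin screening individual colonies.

Her plan is sound. The point to check with a membrane immunogen is whether it brought extracellular matrix along. Membranes from microvessels or other solid tissue can do so, and the resulting matrix binders then attach to material laid down by cultured cells. In that setting, beating an irrelevant clone is ambiguous, and each round should start with subtraction on the target cells' own matrix.

Her membranes came from washed red cells, which have no basement membrane and deposit no matrix. Although her endothelial cultures make matrix, neither immunization nor sorting would have enriched clones against it. There is no reason to prepare decellularized plates or repeat the selection, and her control is a reasonable measure of progress.

She should screen individual colonies against that control, sequence the positives, and produce the unique ones as soluble nanobodies. Staining intact red cells and live endothelial cells will then show which recognize a shared, exposed epitope, and brain sections will show whether that binding holds in tissue.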